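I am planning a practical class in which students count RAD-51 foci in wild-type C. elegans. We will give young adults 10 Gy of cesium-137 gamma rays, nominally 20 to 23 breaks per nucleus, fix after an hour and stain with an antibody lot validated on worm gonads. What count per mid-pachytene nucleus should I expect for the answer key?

The usual fear is a poor antibody, but yours is validated in this tissue. Look instead at "nominally", which signals a figure worked out in other circumstances. Figures like that come out too high wherever the original system was more productive. Chemists firing aluminum at fluorinated liquids can overestimate the product tenfold by scaling from a different salt, probably because of competing reactions or product loss.

Your figure traces back to mammalian cells and crossover markers. A key promising over 20 foci could lead students to think that good slides had failed.

Expect about 12, including endogenous foci. The gain can be only 0.7 per Gy, around a third of the break estimate, and the reason is unsettled, so have students report foci and never breaks. Not every lab finds the same, so count at least six gonads per dose across two batches, including unirradiated worms, before printing the key. If you want about 25 foci, try 30 Gy, keeping well short of 60 Gy, where their placement along chromosomes can change too.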